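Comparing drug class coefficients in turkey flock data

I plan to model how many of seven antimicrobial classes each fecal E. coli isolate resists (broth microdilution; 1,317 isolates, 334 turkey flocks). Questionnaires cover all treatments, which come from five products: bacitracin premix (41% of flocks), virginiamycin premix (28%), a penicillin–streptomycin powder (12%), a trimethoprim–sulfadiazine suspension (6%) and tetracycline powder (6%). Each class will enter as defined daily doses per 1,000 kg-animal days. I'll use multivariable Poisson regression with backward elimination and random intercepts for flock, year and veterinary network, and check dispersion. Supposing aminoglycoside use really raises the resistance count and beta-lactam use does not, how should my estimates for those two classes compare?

The thing to trace is where each exposure variable gets its variation. Among your five products, the only aminoglycoside is streptomycin and the only beta-lactam is penicillin, and they come in the same powder. Every flock receiving one receives the other in a fixed ratio. Converting to defined daily doses only rescales each by a constant, so the two columns are proportional, including their zeros in the 88% of flocks that never received it.

The model therefore responds to the amount of powder used. If streptomycin raised resistance and penicillin did nothing, you would see more resistance with more powder. If penicillin were responsible and streptomycin inert, you could see exactly the same data. Separating them requires flocks that received different ratios, and your roughly 40 exposed flocks supply none. More isolates, random intercepts and dispersion checks cannot provide that contrast.

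With exact proportionality, your software will drop one term or fail to fit. If rounding breaks the proportionality slightly, you will get unstable coefficients with huge standard errors, possibly of opposite sign. Backward elimination then hides the problem, because once either term is removed, the survivor inherits the whole product effect and may look convincing. Which survives depends on column order or numerical noise, so beta-lactam use could easily be reported as the driver.

You should not expect a positive aminoglycoside estimate alongside a null beta-lactam estimate, because the two effects cannot be separately estimated here. Enter a single penicillin–streptomycin exposure and report it as the association for that product, and do the same for trimethoprim–sulfadiazine. Attributing the effect to one class would require flocks given either drug alone or in a different ratio. Examining streptomycin and ampicillin resistance separately may be suggestive, but linked resistance genes prevent it from settling the matter.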